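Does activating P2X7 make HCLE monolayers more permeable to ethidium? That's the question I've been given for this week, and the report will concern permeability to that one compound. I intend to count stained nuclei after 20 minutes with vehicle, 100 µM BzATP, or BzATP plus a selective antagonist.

These are the cells that admit ethidium without detectable entry of the larger TO-PRO-3, so my counts couldn't establish the canonical large pore. But my question makes no claim about pore size. Ethidium entry is the very thing I'm asked about, and the planned wells measure it. I'll score attached cells with one threshold across all treatments. If BzATP raises the positive fraction above vehicle and the antagonist reduces that rise, I'll conclude that P2X7 activation increases ethidium permeability. The experiment goes ahead unchanged.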